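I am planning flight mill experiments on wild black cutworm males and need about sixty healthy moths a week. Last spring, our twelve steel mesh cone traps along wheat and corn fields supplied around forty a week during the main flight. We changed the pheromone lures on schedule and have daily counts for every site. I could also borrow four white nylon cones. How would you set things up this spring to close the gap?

Dress some of your steel traps in white cheesecloth and test them against bare ones before converting the rest. Corn earworm males appear to use a trap's brightness against vegetation to help find it at night, so a large, well-baited metal cone can still underperform. That evidence is limited and concerns another species, so treat it as an idea to check in cutworm.

1. Cover the outside of the cone and collector on four traps. Yellow is a reasonable substitute for white, but avoid green, gray and black.
2. Secure the two pieces independently so that the collector lifts off. Keep the mouth and funnel open, and match the weave and number of layers across traps.
3. Suspend identical cutworm lures at the center of each entrance. Choose spots that foliage does not screen. An entrance about 1 to 1.5 meters high is customary, though not a proven optimum.
4. Lay out four blocks, each holding a covered cone, a bare cone and a borrowed nylon cone. Covered wire may outperform nylon for earworm, but support for that is thin.
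5. Move every trap one position within its block each night, completing several full rotations so that no design benefits from a favorable spot.
6. Put on new cloth whenever it darkens. To choose among fabrics, photograph them together in the same light and rank their grayscale brightness, which is only a rough guide to moth vision.
7. Each morning, calculate share = trap count / block total for that night, omitting empty blocks. Compare designs by both shares and raw counts.
8. Record how many males survive in good enough condition to fly.

You need about half again as many moths. Even in earworm, the gain can fall short of that or reach severalfold, for unknown reasons. Adopt the design that supplies the most healthy males, then confirm the weekly yield, because traps standing alone may perform differently.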